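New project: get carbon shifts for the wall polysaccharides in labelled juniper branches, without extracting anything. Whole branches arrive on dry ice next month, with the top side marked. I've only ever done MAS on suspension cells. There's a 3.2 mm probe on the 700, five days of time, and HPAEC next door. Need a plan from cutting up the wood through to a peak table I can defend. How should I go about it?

I'd build the assignments on refocused INADEQUATE and spin diffusion spectra of never-dried wood, treating the two sides separately because the underside carries galactan-rich compression wood.

Keep the branches cold, remove bark, cambium and pith, and check a section for the rounded, thick-walled compression tracheids. Razor each side into submillimetre shavings, since hard milling damages cellulose. Pack roughly 30 to 50 mg wet, use sealing plugs, and weigh the rotors before and after running. Send adjacent wood for HPAEC after TFA and two-stage sulfuric acid hydrolyses, ideally beforehand.

Start near 14 kHz and a sample temperature of 10 to 20 °C, with 1 ms CP, 70 to 85 kHz decoupling and a 2 s delay. Allow half a day for setup and 1Ds. Give each side a day of CP INADEQUATE, with echo delays near 2.2 ms, half a day of the direct version for mobile sugars, and half a day of 30 ms CP-PDSD to bridge overlaps. That leaves half a day for checking a second branch.

Assign cellulose first, then galactoglucomannan and xylan, comparing with Terrett and colleagues' 2019 spruce paper. Compression wood galactan can be too rigid and disordered for either INADEQUATE to resolve. Juniper may differ, so check the 2 s direct 1D for sharp galactan lines. If they're broad, read the shifts from PDSD slices at galactose C4: 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Subtract top-side slices from underside ones, scaled on cellulose at 89 ppm, and trust only peaks that stay put as you vary the scaling.

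Reference to adamantane at 38.48 ppm and say so, since DSS values run about 2 ppm higher. For each shift, record the supporting correlations, linewidth and agreement between spectra. Mark anything resting on literature alone as tentative, and leave unresolved carbons blank.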